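Have you ever wondered whether a correction could introduce an error? In RNA sequencing, we divide each gene's count by a sample-wide total, assuming that they grow in step. Genes that don't keep pace retain a trend, and two such genes can appear related when they aren't.

Or take yeast binding maps, where cutting by a protein-tethered enzyme is divided by cutting from free enzyme. A mutation can increase the free enzyme, and binding seems to vanish. Each time, the divisor breaks the analyst's assumption. That brings me to your proposal.

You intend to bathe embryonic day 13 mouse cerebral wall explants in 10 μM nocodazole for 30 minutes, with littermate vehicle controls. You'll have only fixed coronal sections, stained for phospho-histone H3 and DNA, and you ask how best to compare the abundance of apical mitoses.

You'll be tempted to divide by surface length, another divisor with a life of its own. Mitoses are your signal, and length, like the free enzyme, can rise and depress the ratio, suggesting that nuclei failed to arrive.

Brief nocodazole can leave the wall thinner and its apical surface 1.2–1.3 times longer, enough to lower density about 20%. Experience varies among labs, so find out in your own sections. Trace the curved surface between matched anatomical landmarks, and divide treated length by control length. Multiply treated density by this factor, show me all three numbers with their uncertainty, and interpret only the difference left after correction.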